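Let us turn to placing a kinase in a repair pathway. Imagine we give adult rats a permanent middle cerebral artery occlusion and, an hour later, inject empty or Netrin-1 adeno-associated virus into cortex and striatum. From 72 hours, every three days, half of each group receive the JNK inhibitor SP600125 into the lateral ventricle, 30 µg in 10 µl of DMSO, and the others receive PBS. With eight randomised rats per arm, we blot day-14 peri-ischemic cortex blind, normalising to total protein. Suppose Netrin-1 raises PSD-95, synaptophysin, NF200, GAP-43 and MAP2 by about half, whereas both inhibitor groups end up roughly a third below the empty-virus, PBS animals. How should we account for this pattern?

It is tempting to place JNK downstream of Netrin-1, since the gain disappears with the inhibitor, and to attribute the fall below baseline to JNK's part in spontaneous repair. But our inhibitor rats also receive DMSO, whereas their controls receive PBS.

Could the solvent do this much? We are giving 10 µl of undiluted DMSO into a ventricle holding roughly tens of microlitres, four times before day 14, beside injured tissue. Even mixed through a few hundred microlitres of cerebrospinal fluid, each dose would briefly amount to a few percent, with far more near the injection. Such exposure can damage membranes and neurites. How much reaches our cortical sample is uncertain, but injury could lower all five neuronal markers together and prevent a response to Netrin-1. Normalising to total protein would not correct this, because glial and inflammatory cells contribute protein too.

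The comparison between the PBS arms stands, so Netrin-1 does raise these markers. The loss of that gain and the drop below baseline could reflect JNK inhibition, solvent injury or both, and we cannot yet place JNK in the pathway. We need both virus groups repeated with matched vehicle, preferably containing much less DMSO, and phospho-c-Jun measured to confirm inhibition. A requirement for JNK would be supported if the Netrin-1 gain survives the vehicle but disappears with SP600125.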